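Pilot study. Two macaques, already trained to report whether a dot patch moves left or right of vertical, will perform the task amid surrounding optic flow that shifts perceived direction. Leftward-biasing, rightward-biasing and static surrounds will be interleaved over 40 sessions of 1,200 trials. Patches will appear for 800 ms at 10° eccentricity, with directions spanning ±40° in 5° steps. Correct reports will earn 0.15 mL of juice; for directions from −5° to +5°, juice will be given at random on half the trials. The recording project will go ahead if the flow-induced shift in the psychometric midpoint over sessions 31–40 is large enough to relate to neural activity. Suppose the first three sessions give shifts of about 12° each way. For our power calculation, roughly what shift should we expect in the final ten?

The tempting figure is 12°, provided nothing changes over 40 sessions. Could sensory adaptation wear it down? Opposite flows are interleaved, so direction-specific adaptation should not accumulate. Practice may steepen the psychometric function, but that alone need not move its midpoint, and ±40° comfortably brackets the shift.

The juice keeps the animals working, but it also teaches them. I take "correct" to mean the direction on the screen. Random reward protects the illusion only from −5° to +5°, and a 12° shift reaches well beyond that. A patch moving 10° right under leftward-biasing flow looks about 2° left, so a monkey faithfully reporting its percept loses juice on more than half of those trials. At 15° it will still often lose. These errors always fall on the same side for a given surround.

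Could the animals fix that? Interleaving defeats a single overall response bias, but the surround is also a plainly visible cue to which correction will pay. A monkey can learn a separate criterion for each flow while its percept stays unchanged. Before session 31 each will have had 36,000 trials, which is ample opportunity. The static trials would not reveal this, since the opposite corrections need not affect them.

Where would the decline stop? Reward is maximized at zero shift, but the incentive weakens once the midpoint is well inside ±10°, the nearest directions with informative feedback. With a steep psychometric function, little juice is lost at a shift of around 5°. With a shallower one, the pressure continues below that, so the random zone provides no firm floor.

I would therefore expect roughly 4° each way in sessions 31 to 40, with about 1° to 7° plausible and the two animals possibly differing. I am fairly confident of a substantial decline, but much less sure of its endpoint, which I am inferring from the reward schedule. I would power the recording project for 3°.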